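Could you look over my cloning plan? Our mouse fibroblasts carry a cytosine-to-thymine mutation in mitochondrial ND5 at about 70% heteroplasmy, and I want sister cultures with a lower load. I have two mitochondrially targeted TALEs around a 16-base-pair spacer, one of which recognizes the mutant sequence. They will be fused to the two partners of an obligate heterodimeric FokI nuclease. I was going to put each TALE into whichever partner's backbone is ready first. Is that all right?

Yes, go ahead. Assignment needs care when TALEs carry the halves of a G1333-split cytosine deaminase. That enzyme edits a base on one strand, and orientation influences which, so its C-terminal half should go on the TALE recognizing the strand opposite the target.

Your TALEs carry FokI. The assembled nuclease cuts both strands, and the broken mitochondrial genomes are degraded. There is no edited strand to choose, and your selectivity comes from the TALE that recognizes the mutation.

1. Clone one TALE with each FokI partner, in whichever arrangement is convenient.
2. Transfect both plasmids and sort cells that received both. Include untreated cells and a single-monomer control.
3. Measure heteroplasmy and mitochondrial DNA copy number a few days later, then again after the cells have recovered.
4. Treat wild-type cells too, to see whether the pair depletes normal genomes.

Keep cultures whose mutant load has fallen and whose copy number has returned to normal. If the shift is weak, examine delivery and how well the TALE distinguishes the alleles.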